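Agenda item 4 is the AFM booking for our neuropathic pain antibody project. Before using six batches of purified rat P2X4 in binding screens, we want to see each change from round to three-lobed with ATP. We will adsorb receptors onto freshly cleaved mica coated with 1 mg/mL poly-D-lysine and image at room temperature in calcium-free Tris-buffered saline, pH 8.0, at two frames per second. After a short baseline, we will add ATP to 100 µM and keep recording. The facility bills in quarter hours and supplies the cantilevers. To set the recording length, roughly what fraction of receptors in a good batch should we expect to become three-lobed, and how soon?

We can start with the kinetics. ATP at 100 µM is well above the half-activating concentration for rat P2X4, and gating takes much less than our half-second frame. Our mica, though, is coated with 1 mg/mL poly-D-lysine, and those figures describe receptors in a membrane. We chose the coating because it grips protein, yet we are asking the subunits to move apart far enough to see. The same contacts could resist that movement, and a dense positive layer may also bind ATP. We cannot assume that either the usual dose or the usual speed carries over.

How much is lost could only be determined experimentally. On polylysine, P2X4 tends to show no clear change at 100 µM, needing around 1 mM and many minutes. Loosely adsorbed on KCl-treated bare mica, it can change within seconds. The evidence is thin and the cause unsettled, since pH and ATP delivery may contribute too.

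We should expect few or no three-lobed receptors under the draft conditions, even in good batches. Let's use uncoated mica pretreated with 1 M KCl for 30 minutes, image at pH 7.4, and record for a minute after uncaging 200 µM caged ATP. Try one batch before booking the other five.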